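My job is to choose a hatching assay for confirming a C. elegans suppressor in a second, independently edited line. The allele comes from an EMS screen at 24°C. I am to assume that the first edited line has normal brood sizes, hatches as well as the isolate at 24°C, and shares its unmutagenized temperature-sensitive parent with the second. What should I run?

Reusing the conditions that picked out a strong performer gives me pause, because weaker ones can sink to background. A recreated suppressor can look inactive at the screening temperature, probably through losing helper variants from the isolate.

But that requires the allele alone to fall short, and here the first clean line matches the isolate. If the allele is responsible, the second should too. Cooler plates would add nothing to the case for causality.

I'll use 24°C alone, with parent, isolate and both edited lines side by side. I'll shift all mothers at the same stage for the same time, and compare hatched over laid embryos per mother.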